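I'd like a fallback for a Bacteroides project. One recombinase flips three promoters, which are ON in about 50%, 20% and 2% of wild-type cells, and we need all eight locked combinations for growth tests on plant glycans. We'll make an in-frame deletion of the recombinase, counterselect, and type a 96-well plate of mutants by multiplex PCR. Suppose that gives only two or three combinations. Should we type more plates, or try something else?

Ask first what another plate would be drawn from. You need every state, but your method merely captures states that already exist, and some of those are very uncommon. Repeating such a draw mostly returns what you have, because the capture itself creates no variety.

Assuming independence, each combination with both the second and third promoters ON occurs in 0.2% of cells. A 95% chance of finding a particular one takes about 1,500 independent deletants, or sixteen plates, and relatives from one integrant may do worse. Gaps on your first plate would be no evidence that those strains can't grow.

I would change the pool instead. Choose any confirmed deletant and introduce the intact recombinase, with a working promoter, on a replicating shuttle plasmid. This can remove the wild-type skew and bring rare combinations within reach of one parent. Extra enzyme may be the reason, but nobody has shown it, and the evidence comes from a single recombinase.

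Keep selection on until PCR shows both orientations well represented at all three promoters. Then passage several cultures without antibiotic, patch for sensitive colonies, and confirm loss of the plasmid, which relocks the switches. Type these clones, allowing about 60 for a combination present at 5%. If one still never appears, install it by allelic exchange.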